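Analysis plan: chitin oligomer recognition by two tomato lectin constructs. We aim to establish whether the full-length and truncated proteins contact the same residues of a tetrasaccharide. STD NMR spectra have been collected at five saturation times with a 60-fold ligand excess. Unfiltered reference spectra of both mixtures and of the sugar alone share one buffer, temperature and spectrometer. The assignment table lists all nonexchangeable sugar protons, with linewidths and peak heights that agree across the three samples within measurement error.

The usual analysis scales each STD effect to the strongest one and reads low values as little contact. Its weakness is that exchange between free and bound states can broaden binding-site protons until they give no measurable STD, shifting the map toward the signals that survive. A protein that causes such selective broadening needs a qualitative description in place of percentages.

The assignment table shows that neither construct does this. All protons retain their free-sugar widths and heights in unfiltered spectra, so the standard analysis will be used for both.

For each resolved proton, we will calculate STD = (I_off − I_on)/I_off at every saturation time. We will fit the build-up curve and take its initial slope, which reduces bias from differences in longitudinal relaxation. Slopes will be normalized within each construct, with the largest set to 100%, and the two patterns will be compared residue by residue. Residues without STD will be reported as "no contact detected." No additional titration or temperature series is needed for this comparison.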